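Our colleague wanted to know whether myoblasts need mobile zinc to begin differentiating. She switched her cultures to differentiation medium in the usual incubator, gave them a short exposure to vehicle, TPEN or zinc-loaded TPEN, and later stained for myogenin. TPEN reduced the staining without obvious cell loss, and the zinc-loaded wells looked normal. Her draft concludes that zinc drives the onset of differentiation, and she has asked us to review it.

The rescue shows only that unoccupied chelator is required. In oxygenated cultures, TPEN can take even tightly bound Cu(I) by trapping it as Cu(II), and zinc loading prevents this too. Copper dependence would produce the same staining.

She should repeat vehicle and TPEN alongside PSP-2, a membrane-permeant Cu(I)-selective chelator, and PSP-2 preloaded with equimolar Cu(I), all at tolerated doses. If PSP-2 reduces myogenin and loading abolishes that, copper is implicated. If PSP-2 demonstrably lowers copper without reducing myogenin, zinc becomes more plausible, though manganese and iron remain candidates.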